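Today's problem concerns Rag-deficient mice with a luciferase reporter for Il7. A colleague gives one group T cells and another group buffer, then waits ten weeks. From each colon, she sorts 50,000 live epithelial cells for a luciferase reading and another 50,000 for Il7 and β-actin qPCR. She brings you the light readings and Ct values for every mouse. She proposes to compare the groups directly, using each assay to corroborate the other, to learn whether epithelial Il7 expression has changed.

Recall when that comparison causes trouble. If you image a whole colon, the light depends on how many producers it contains. Restoring T cells to lymphopenic mice removes surplus IL-7 and reverses epithelial overgrowth, so the organ dims. Normalized qPCR largely cancels that loss, because target and reference RNA leave together. Meanwhile, IL-7 consumption apparently eases the receptor-dependent brake on Il7. You can end up with less light and higher Il7/β-actin from the same organ.

Now look at what went into her tubes. Every reading came from 50,000 live epithelial cells. However much epithelium a mouse had, its total amount cannot enter her light measurement. Both assays describe the average epithelial cell, so her plan is sound, and we proceed as usual.

First, subtract the blank from each light reading. Divide each result by the mean for the buffer group to get relative reporter activity.

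Second, confirm that the β-actin Ct is stable between groups and that both primer pairs amplify with close to full efficiency.

Third, subtract the β-actin Ct from the Il7 Ct for each mouse. Subtract the buffer group's mean difference to obtain ΔΔCt, and raise two to the power of minus ΔΔCt.

Fourth, compare the groups using log light readings and ΔCt values. Treat each mouse as one replicate, and report confidence intervals.

Finally, put the two fold changes side by side. They should point the same way, although their sizes need not match. Do not divide by crypt counts, because she has already fixed the cell number.

What might she find? Relief of repression predicts a modest rise in both. Evidence from different labs is mixed, so she must let her own values decide. If both rise, she can report higher average epithelial Il7 expression. A firm claim about transcription would need nascent RNA, and available IL-7 protein would need its own assay.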